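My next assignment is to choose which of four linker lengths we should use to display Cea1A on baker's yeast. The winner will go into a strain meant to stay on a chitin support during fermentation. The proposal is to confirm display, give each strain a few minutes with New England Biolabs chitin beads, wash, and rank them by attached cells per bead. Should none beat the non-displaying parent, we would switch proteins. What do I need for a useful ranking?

I need to digest the beads before ranking anything. Baker's yeast displaying Cea1A show no specific adhesion to these beads untreated in a short assay, but bind efficiently after partial chitinase digestion. Straight from the bottle, the beads could have me ranking background and discarding a good protein.

I'll keep some untreated and treat the rest with *Trichoderma viride* endo- and exochitinases. My settings are only starting guesses: 0.1–1 mg/mL, pH 6 and 25 °C, for 15, 60 and 240 minutes. Afterward I'll rinse away released sugars, since they could compete.

All four strains and the parent will meet both kinds of beads in SC-4 yeast medium with 10 mM CaCl₂. After two washes, I'll count ten fields, taking care not to score Cea1A's cell clumps as attachment. I'll pick a digest that separates displaying cells from the parent, and confirm that free N-acetylglucosamine competes.

I'll choose the linker from counts on that single digested batch, and specify the bead treatment alongside my recommendation.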